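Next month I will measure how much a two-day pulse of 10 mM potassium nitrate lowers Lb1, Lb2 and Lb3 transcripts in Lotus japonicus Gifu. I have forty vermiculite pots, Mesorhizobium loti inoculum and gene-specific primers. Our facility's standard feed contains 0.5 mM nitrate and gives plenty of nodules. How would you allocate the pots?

First, switch every pot to nitrogen-free feed from inoculation. Plentiful nodules do not guarantee an unaffected baseline, as just two days on 0.5 mM nitrate can cut these transcripts by roughly 30–60%.

After four weeks, allocate ten pots each to no addition, 0.5 mM KNO₃, 10 mM KNO₃ and 10 mM KCl. Pick all nodules two days later. Calculate each gene's repression against the no-addition pots, and present 0.5 mM as a treatment in its own right. Using that dose as the reference would shrink your answer by around twofold.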